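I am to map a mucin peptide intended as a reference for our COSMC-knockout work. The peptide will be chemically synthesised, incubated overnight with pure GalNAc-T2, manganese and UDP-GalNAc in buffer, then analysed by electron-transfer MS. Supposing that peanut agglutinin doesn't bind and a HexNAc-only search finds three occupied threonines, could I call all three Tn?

I would be treating an activity as zero without measuring it closely, and suppressed activities often persist. An inducible auxin-making gene, for instance, can leak enough without inducer to promote callus growth from plant cells.

COSMC knockouts raise that concern because they lose a chaperone but keep the synthase, C1GALT1. They can make minor core 1 that the lectin misses. Reports vary, so their products need checking with a Hex1HexNAc1 search.

But that requires a synthase and its donor, UDP-galactose. My peptide never passes through a cell, and my tube contains neither. Nothing can add galactose. I'll run the HexNAc-only search and, if the fragments localise the sugars, report three Tn sites.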